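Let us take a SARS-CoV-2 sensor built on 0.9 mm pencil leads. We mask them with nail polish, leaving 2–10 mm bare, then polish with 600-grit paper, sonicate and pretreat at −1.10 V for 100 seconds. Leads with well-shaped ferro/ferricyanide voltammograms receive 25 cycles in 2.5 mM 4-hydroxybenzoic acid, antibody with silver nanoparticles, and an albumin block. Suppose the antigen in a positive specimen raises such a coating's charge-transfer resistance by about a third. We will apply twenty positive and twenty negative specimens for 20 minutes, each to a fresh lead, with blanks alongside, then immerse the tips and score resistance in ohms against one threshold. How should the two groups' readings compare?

We must first ask how much the leads differ without antigen. Charge-transfer resistance varies roughly inversely with exposed area, and 2–10 mm of bare lead gives about 6–29 mm². Baselines will therefore span four- to fivefold, whereas antigen multiplies resistance by only 1.33. A long positive lead will read well below a short negative one. Well-shaped voltammograms do not ensure equal areas, and blanks on other leads cannot correct for this. We should fix the exposed length and express each reading relative to that lead's own resistance before the specimen. As planned, we may see a higher positive average, but the groups will overlap broadly, and no single threshold will reliably separate them.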